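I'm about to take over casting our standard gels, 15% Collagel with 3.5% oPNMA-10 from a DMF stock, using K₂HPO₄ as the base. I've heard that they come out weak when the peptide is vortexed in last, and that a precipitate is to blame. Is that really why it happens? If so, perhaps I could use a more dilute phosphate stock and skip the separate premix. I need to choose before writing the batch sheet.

I should separate what is seen from what is guessed. Briefly mixing peptide into base and oligomer does give weaker gels. Concentrated phosphate does form a white precipitate in the peptide solution, and thorough mixing clears it. Cross-linking that starts before it clears might account for the weakness, but that link has not been demonstrated.

My dilution idea depends entirely on that explanation being right. Premixing works whatever the explanation turns out to be, giving stiffness comparable to gels made with the organic base NMPO. It also costs only about half a minute, against six days of drying and washing before I could measure a bad batch.

So I'll premix. The sheet will say to add 40 µL of 0.87 M K₂HPO₄ to 160 µL of 37.5% (w/v) peptide and mix thoroughly for at least 30 s, until clear. I'll underline "until clear". After that, I'll add 200 µL of 7% (w/v) oligomer in DMF, shake for 5 s and leave it to set.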